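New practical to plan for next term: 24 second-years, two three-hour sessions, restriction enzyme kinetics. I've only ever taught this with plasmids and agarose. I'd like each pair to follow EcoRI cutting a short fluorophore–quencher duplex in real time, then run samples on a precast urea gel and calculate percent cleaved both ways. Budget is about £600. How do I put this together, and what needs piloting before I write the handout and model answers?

I'd run the kinetics in session one, freeze stopped samples, and run gels in session two. Put FAM and BHQ1 at opposite ends of one strand of roughly 18 bases, with the cut about five bases from FAM so that fragment melts off at 37 °C. Anneal with 1.2-fold unlabelled complement.

Start with 200 nM duplex in 100 µL, reading every 30 seconds for 30 minutes. From a parallel tube, stop six aliquots in formamide/EDTA, then load about 1 pmol per lane on 15% TBE-urea gels. Allow roughly £250 for oligos, £60 for enzyme, £180 for ten gels (two pairs per 15-well gel, plus pilots) and the rest for consumables.

Pilot these before writing:

- Titrate EcoRI to give half cleavage in about ten minutes, and confirm that excess enzyme cuts completely.
- Check that your imager detects FAM without saturating. Use Orange G, since blue tracking dyes can mask bands.
- Measure 0, 25, 50, 75 and 100% cleaved mixtures both ways. BHQ1 can lose most of its quenching during denaturing PAGE, probably through chemical modification, so the gel needs its own calibration. If your uncut band is bright, tell students to expect that and to identify product by mobility.
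- Rehearse both sessions, keeping the data for model answers and spare samples for failures.

For solution readings, percent cleaved is 100 times the rise above uncut, divided by the rise on complete digestion. For gels, compare each product band with an equally loaded complete digest. Product over total signal reads high if any quenching remains, while correcting the uncut band with the solution quenching factor can make cleavage read far too low.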